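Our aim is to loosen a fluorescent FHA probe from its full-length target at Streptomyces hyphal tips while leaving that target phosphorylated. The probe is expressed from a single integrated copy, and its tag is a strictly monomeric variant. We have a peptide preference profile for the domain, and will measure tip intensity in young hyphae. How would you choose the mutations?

Most people would worry that the tag holds the probe in clusters, but yours is monomeric. The harder problem is separating two proteins when all you have mapped is the preference for a few residues. Such pairs can stay together after those residues change, probably because another interface helps or because that partner offers most of the reachable sites. If Streptomyces behaves like streptococci here, which needs checking, mutations picked from your profile would leave substantial tip binding in a supposedly uncoupled strain.

FHA recruitment in cells depends on more than +3 and the surrounding peptide, so search the whole interface. Confirm with a threonine-to-alanine control that this site is required. Model the intact phosphoprotein with the probe, alongside a substrate that doesn't recruit it, and pick contacts unique to yours, including any outside the usual binding loops. Change about two residues on the target, on the probe, and on both, borrowing loop residues from a non-recruiting homolog. Accept dimmer tips only with unchanged phosphorylation, unchanged probe levels and no bright aggregates. Test domains with different preferences too. If all follow this target, suspect site availability, and allow that contact mutations may release the probe only partly.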